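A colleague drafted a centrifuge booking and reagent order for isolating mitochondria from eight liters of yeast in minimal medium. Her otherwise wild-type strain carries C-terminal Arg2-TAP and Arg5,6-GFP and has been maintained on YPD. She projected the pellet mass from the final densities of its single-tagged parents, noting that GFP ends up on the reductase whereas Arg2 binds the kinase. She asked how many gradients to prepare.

There may be almost nothing to load. These individually tolerated tags can together create an arginine requirement, which YPD masks. An untagged kinase does not clear the pair, nor would success in another genotype.

Before ordering, she should spot washed tenfold dilutions of untagged, single-tagged and double-tagged cells on YPD and on minimal medium with and without 1 mM arginine. Failure of only the double, rescued by arginine, calls for retagging or separate single-tagged strains. If it grows, she should estimate yield from its own small minimal culture after redilution.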